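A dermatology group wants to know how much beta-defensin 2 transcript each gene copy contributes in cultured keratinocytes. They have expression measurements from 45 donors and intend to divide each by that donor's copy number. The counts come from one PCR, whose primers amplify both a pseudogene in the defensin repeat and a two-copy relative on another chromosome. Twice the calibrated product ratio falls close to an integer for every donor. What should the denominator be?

Start with how the signal arises. Only copies that amplify make product. If primer-site variants, to which pseudogenes are prone, silence d of N copies, the ratio is (N − d)/2. Doubling gives N − d, still a perfectly repeatable integer. The neighbouring functional gene can remain active, so expression per copy is inflated by N/(N − d), or by a third when four copies read as three. Therefore, confirm each denominator at several independent sites in the repeat. Until then, report "3 detected, 4 not excluded" and label the quotient as expression per detected copy.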